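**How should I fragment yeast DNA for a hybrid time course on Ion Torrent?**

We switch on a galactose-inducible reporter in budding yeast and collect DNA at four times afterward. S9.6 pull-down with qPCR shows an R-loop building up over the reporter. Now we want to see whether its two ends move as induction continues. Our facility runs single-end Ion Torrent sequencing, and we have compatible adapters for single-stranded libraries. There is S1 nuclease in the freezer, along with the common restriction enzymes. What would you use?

**Best answer**

Order mung bean nuclease. Your fragment ends are made in the tube, so the choice of enzyme matters just as much on Ion Torrent as on any other sequencer. Mung bean nuclease clears away the unpaired strand and cuts at the hybrid–duplex junction, while leaving enough intact hybrid for the antibody to capture.

With restriction enzymes, an end could move within a fragment and appear stationary. S1 can put the end in the wrong place and give a poorer strand-specific profile, even though it sounds ideal for the job. Don't count on a quick digest to fix that. It might work after optimization, but there is no established offset that you could subtract.

For every time point, do the following:

1. Digest equal amounts of DNA overnight at 37 °C, using 5 U of mung bean nuclease in 100 µl.
2. Clean up by phenol-chloroform extraction.
3. Shear by sonication to around 250 bp.
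4. Pull down with S9.6 and make your single-stranded libraries.
5. Compare stacks of read starts between times, ignoring the scattered starts caused by shearing. Check which junction your read orientation reports, as you may need to read through the insert to reach the other.

That dose comes from TaKaRa enzyme on Arabidopsis DNA, so try a few amounts around it first. Keep the one that tightens edges while retaining known peaks.

Include an RNase H-treated sample, which should go blank. Run a restriction library too. Loci and strands should agree, but your nuclease peaks should generally be narrower, with far fewer edges within 5 bp of restriction sites.

Base-level accuracy is only thinly supported, so test your platform with a synthetic half R-loop. Give 10 ng of it 20 U for ten minutes at 37 °C, pull it down and confirm that reads start at the designed junction. Any movement you see in yeast will describe the population average.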